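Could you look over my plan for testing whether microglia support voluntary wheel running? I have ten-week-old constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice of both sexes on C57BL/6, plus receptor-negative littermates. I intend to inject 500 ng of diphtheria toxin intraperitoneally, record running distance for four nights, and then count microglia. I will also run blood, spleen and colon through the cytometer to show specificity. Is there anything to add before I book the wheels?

Add lung counts and a 50 ng group. In this cross, a single 50 ng injection depletes lung interstitial macrophages within a day and leaves microglia intact. Your 500 ng dose reduces microglia by day 3, but it also removes those macrophages and some lung monocytes. Blood, spleen and colon cannot show you that loss, so you could blame microglia for a running deficit that began elsewhere. The lung macrophages actively express both driver genes, which is the likely reason for their sensitivity.

1. Set up four groups: receptor-bearing mice and receptor-negative littermates at 50 ng, and both again at 500 ng. Include extra animals for early tissue collection.
2. Collect lungs from each group at 24 hours. Count CD11b-positive, CD64-positive interstitial macrophages separately from CD64-negative monocytes and CD11c-high alveolar macrophages. Keep this time point, since numbers recover by day 7 after 50 ng.
3. Count Cx3cr1-expressing populations in other organs relevant to running, such as heart and muscle, even if they lack current Cre expression. Any loss there needs its own control.
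4. Verify that microglia are intact after 50 ng on day 3 and at your endpoint. Confirm their loss at the endpoint after 500 ng.
5. Record running in all four groups, comparing receptor-bearing mice with littermates given the same dose.

If 50 ng reduces running only in receptor-bearing mice, the deficit does not require microglial loss. That would not place its origin in the lung, because liver Kupffer cell numbers and serum Ccl2 also rise. If running falls only at 500 ng, microglia are one candidate, alongside monocyte loss and deeper or longer lung depletion.

The low-dose comparison is the first thing to try, though its worth as a control is unproven. Book wheels for all four groups, and validate a more selective method before claiming an effect of microglia alone.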